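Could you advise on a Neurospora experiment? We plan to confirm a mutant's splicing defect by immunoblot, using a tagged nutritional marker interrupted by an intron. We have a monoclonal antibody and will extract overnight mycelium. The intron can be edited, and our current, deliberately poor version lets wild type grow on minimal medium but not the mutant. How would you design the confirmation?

I'd start from the fact that your construct was tuned to a living threshold. An outcome that needs only a trickle of activity separates samples at the very bottom of the scale, where another method may see nothing in either.

Membrane biochemists meet such limits when extracting proteins with detergent. Weak and strong attachment both survive the cold and both fail in the warm, so only a middle temperature tells them apart.

Your poor intron could be the warm condition for a blot, leaving both strains almost without full-length protein and making the mutant seem no worse than wild type. That is established for a fission yeast marker. For yours, I only suspect it, and the wild-type band will decide.

Make about four introns, from efficient down to your current one, and test each in both strains by growth and by blot. Use the efficient version as your detection control. Keep the poor one for minimal medium, but unless it gives a clear wild-type band, blot an intermediate version that does, and that yields clearly less in the mutant. Don't reject it because both strains grow.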